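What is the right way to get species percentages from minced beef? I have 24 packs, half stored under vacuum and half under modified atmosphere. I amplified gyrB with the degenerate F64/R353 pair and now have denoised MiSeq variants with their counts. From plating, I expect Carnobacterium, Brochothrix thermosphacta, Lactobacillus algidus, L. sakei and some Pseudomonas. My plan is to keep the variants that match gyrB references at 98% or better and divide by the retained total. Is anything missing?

In many meat Firmicutes, most reads from these primers come from parE, a paralogue of gyrB. It makes up around 70–95% of the reads from Carnobacterium, 80% from Brochothrix and L. algidus, and 30% from L. sakei. Pseudomonas gives none. Your filter would therefore cut Carnobacterium counts about 3- to 20-fold and Brochothrix and L. algidus about fivefold, tilting every pack towards L. sakei and Pseudomonas. You need to count both genes.

1. Take gyrB and parE from several genomes of each expected species. Trim them to the amplified region and label each with its gene and species.
2. Match your variants against this combined set. Choose cutoffs from the distances within and between its species. Strains of one species may share only 94–95% gyrB identity, so 98% can reject real members.
3. For each pack, calculate abundance as (species gyrB + species parE) / (all gyrB + all parE). Do not divide by two for species with both products. Although it seems that they should be counted double, species dominated by parE tend to come out slightly low even when summed.
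4. Tabulate parE / (gyrB + parE) by species and pack. It should be fairly steady within a species, with a standard deviation of up to about 13 percentage points. Larger swings call for a look at read depth and assignments.
5. If you count lineages, do so for each gene separately, since one strain can contribute a variant of each.
6. Sequence a mock community, and compare some packs with genus-level 16S profiles or species-specific qPCR. For qPCR, multiply proportions by total load, regress on log scales and inspect residuals by species.

Report the percentages as semiquantitative. Brochothrix in particular can remain far too low, and an unfamiliar genus can be missed altogether. The losses above are calculated from read shares, so score your mock both ways to see their size in your hands.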